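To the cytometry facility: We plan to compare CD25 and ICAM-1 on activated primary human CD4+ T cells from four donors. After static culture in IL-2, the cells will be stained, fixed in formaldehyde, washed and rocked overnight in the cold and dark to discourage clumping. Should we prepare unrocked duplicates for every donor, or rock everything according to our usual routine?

Keeping cells apart by prolonged motion can alter their biology along with their spacing. Activated CD4+ cells rocked for days can lose some surface CD25 and ICAM-1 even in IL-2, possibly because clusters help sustain activation. Reports are mixed, so that is something to check whenever you agitate growing cultures.

Such a response requires living cells that can signal and turn over their proteins. Yours will be fixed before they reach the rocker, with the antibodies already bound, so their staining will reflect the static culture they came from.

Rock everything as usual and skip the duplicates. Bring the tubes in the morning, and we'll acquire all four donors at the same settings.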